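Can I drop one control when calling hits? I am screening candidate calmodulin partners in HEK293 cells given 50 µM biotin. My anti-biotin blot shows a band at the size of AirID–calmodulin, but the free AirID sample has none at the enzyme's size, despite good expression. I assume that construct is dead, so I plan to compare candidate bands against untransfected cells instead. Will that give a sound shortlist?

Keep the free AirID control, because nothing here shows that it is dead. BioID and TurboID label themselves visibly, but unfused AirID can work without producing its own band. Your fusion's signal could simply be biotin on calmodulin.

This matters for your shortlist. At 50 µM biotin, free AirID can label other cellular proteins. Untransfected cells reveal only endogenous biotinylation, so your proposed comparison would count bait-independent labelling as hits.

To settle whether the control works, pull it down by its tag and add ATP, biotin and an unbiotinylated AviTag substrate of another size. Compare this with a mock pull-down. Extra signal on the substrate means that the ligase is active. Do run this check, since the missing self-band has little documentation and traces might appear at your biotin concentration.

Then confirm that the fusion labels an established partner, such as calcineurin A, while a non-interactor stays near background. Shortlist candidates labelled clearly more by the fusion than by free AirID at comparable expression, with identical biotin and timing.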